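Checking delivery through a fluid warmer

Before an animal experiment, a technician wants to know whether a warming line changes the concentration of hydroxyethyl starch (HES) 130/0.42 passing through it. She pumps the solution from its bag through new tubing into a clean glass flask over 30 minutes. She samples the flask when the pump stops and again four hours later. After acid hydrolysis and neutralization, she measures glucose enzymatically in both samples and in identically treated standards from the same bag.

Read the concentrations directly from the enzymatic standard curve and compare them with the bag's concentration. This assay detects only unsubstituted glucose, so it requires samples and standards to be equally substituted. That condition fails in a living animal, where cleavage and clearance raise substitution even before a 30-minute infusion finishes, making a total-glucose assay necessary. Here the solution has touched only tubing and glass. Nothing has digested or selectively cleared the starch, which still matches its calibrator at both times. Neither a second assay nor a correction is needed.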